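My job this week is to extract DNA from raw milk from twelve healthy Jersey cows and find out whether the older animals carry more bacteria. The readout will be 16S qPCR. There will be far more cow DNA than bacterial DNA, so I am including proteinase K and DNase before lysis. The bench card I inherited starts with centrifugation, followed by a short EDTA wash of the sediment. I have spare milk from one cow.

Pelleting and then cleaning up is the familiar routine, but here it would bury my few bacteria in clotted casein. I am tempted to calculate whether the wash holds enough EDTA, although that sum cannot tell me that it works as well as preventing the clot. With my depletion step, I should expect the card's order to put Ct values nearly two cycles later and cost roughly two-thirds to three-quarters of the signal.

I will therefore start by mixing 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE into each 45 mL of milk. That makes 30 mM before the tubes ever enter the rotor. Then I will spin at 13,000 × g for 20 minutes at 4 °C and check for clots before continuing.

I should not overstate this, since the evidence is slight and does not separate timing from dose or contact time. The spare milk will let me run both versions in triplicate, with blanks and template dilutions. Young and old cows will all get the same version, or handling could pass for an age effect.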